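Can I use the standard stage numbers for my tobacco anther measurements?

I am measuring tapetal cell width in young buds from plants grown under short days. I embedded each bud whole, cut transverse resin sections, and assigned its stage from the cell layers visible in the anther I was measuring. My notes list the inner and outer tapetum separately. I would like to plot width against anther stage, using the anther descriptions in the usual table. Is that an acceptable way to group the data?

Yes, you can group them that way, because you read each stage from the very anther you measured.

The table lets people down when they look at the pistil and then assume that the anthers match the description in the same row. Carpels remain unfused for a long stretch, and with short days the inner tapetum is already there about two days before they join. Staging from open carpels can thus make anthers seem about one stage younger than they are. Your assignments never passed through the carpels, so that error has no way into your plot, and you have no need to reconstruct bud ages.

Carry on with the ordinary analysis. Measure cells in sections cut squarely across the anther at a comparable level, and keep the inner and outer layers apart as you have done. Average the cells within each bud, then plot those averages by stage, accounting for plant if several buds came from one. In the legend, say that the stages were assigned from anther histology and list the features that defined each.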